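When you image the mouse cortex before and after radiotherapy, the usual plan is to implant a window, record a baseline, irradiate and image again, assuming that the window stays unchanged. However, X-ray treatment can degrade the optical quality of an implanted window, although the evidence is anecdotal. An optical change could then pass for a change in the brain. Shams cannot correct for this, because their windows receive no radiation.

The problem concerns Plexiglas fixed to intact skull with dental cement, under whole-brain courses of roughly 30 Gy in ten fractions. Whether it extends to glass, other adhesives or other doses isn't established, so check those too. One guess is that X-rays alter the plastic or cement. They could instead alter the skull or tissue beneath, in which case implanting later might not fully protect your images.

A weaker neural signal does not by itself identify window damage. Even through windows implanted after irradiation, expect delta-band calcium power at three months to be about two-thirds lower than in younger, unirradiated mice, though age may contribute.

If you don't need a within-mouse baseline or images during or immediately after treatment, simply implant after irradiation. If you need either, check your preparation first.

1. Implant windows in a few age-matched mice, and record visible clarity, reflectance and vessel sharpness at fixed illumination and camera settings.
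2. Give half the mice your full radiation course, and give the rest sham treatment with the same anesthesia.
3. Repeat the measurements throughout your planned follow-up, comparing groups to separate radiation effects from ordinary clouding with age.

If radiation degrades the view, start by irradiating first, implanting afterwards and using a separate unirradiated cohort as the baseline. This order allows imaging at one, two and three months after treatment, though it isn't known to be better than the alternatives. To tell whether it is working, track the same optical measures and confirm that the windows stay as clear as those of controls.

Separate cohorts can differ in age, so randomize age-matched mice to radiation or sham treatment, and image them at matched animal and window ages. The best delay before implantation isn't established, but leave time for surgical recovery and a week of acclimation before awake imaging.

Let the check decide your design. If neither group's windows worsen, implant first and keep the within-mouse baseline. If both worsen equally, fix the window preparation. If irradiated windows worsen more, implant after irradiation and use a separate control cohort.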